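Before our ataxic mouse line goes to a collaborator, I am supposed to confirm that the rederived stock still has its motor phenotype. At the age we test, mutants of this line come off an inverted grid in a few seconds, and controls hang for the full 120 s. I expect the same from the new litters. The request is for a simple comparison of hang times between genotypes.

Is a timer enough for an ataxic line? It isn't always. Woozy mice at 16 weeks stay on the grid about as long as heterozygous controls, so their impairment goes unseen in latency. With animals like that, I would have videos scored blind for immobility and for hindlimb releases. I would also keep releases out of the error count, since healthy mice make far more of them and would come out looking worse.

What creates that need is having both groups hang for most of the trial. Our mutants are off in a few seconds while controls reach the cutoff, which is exactly the sort of difference latency shows. A hang that brief would also leave very little behavior to score. The collaborator only needs to know that the deficit is still there.

I'll have the cages coded, invert the grid over padding, and time each mouse until it falls or reaches 120 s. I'll send latencies and the number reaching the cutoff for each genotype, and take the expected gap as confirmation of the phenotype.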